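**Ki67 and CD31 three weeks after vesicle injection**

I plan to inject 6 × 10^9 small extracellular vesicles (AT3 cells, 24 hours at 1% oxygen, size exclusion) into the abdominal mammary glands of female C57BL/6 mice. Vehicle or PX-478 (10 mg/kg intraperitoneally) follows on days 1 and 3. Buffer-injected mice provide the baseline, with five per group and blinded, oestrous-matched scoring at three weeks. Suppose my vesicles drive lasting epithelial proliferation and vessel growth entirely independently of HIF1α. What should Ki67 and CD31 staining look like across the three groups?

If the vesicles act entirely independently of HIF1α, inhibiting it removes nothing they need. So I have to ask whether PX-478 could lower the staining by another route and imitate a block.

My first thought is that the drug might make the mice ill or suppress normal epithelial and vascular growth, which these three groups can't isolate without a drug-only arm. To matter, though, that suppression would have to be comparable to the vesicle response and still be evident 18 days after the last dose. Two doses of 10 mg/kg are a modest exposure to a short-lived compound. Ki67 reports cells cycling around the time of harvest, and roughly three or four oestrous cycles will have passed by then. CD31 has a longer memory because vessels persist, but established mammary vessels are largely quiescent, and I wouldn't expect such brief treatment to remove them.

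Could a nonspecific early setback stop the response from becoming established? That would take substantial killing or prolonged arrest of the responding cells, which seems unlikely at this dose. A short delay should leave little trace in a lasting response. The oestrous cycle could shift Ki67 much more, but stage matching already deals with that.

I therefore expect both vesicle groups to show a higher percentage of Ki67-positive epithelial cells and greater CD31-positive vessel density or area than the buffer group, with the PX-478 and vehicle groups looking about the same. Buffer-injected glands should show ordinary vascularity and the proliferation appropriate to their cycle stage.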